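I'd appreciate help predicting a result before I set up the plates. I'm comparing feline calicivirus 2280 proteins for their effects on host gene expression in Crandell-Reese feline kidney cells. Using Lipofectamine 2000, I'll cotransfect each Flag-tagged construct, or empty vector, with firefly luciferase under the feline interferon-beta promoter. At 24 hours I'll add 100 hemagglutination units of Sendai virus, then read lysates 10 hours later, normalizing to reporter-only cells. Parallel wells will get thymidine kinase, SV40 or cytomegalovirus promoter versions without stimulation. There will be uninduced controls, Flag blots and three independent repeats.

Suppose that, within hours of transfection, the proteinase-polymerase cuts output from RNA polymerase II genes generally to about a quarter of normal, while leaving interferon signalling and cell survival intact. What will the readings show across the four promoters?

Let's follow the signal from promoter to light. All four promoters use RNA polymerase II, and cotransfection puts the viral construct into most cells that receive reporter. Sendai virus can still activate interferon signalling, but the resulting luciferase output meets the same restriction as everything else.

Could normalization hide this? A cotransfected Renilla control would fall too and cancel the effect, but our reference is separate reporter-only wells, which have no shutoff. The empty vector tells us whether extra DNA alone changes the signal.

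We might also wonder about luciferase made before shutoff begins. It would need to be a sizeable share of the final signal to matter. With onset within hours, a reading at 34 hours and fairly short-lived firefly luciferase, little should remain.

So we expect all four promoters to read roughly 25% of their matching controls with the proteinase-polymerase, while empty vector and inactive proteins stay near 100%. Uninduced interferon-beta signal should fall similarly, if measurable, leaving fold induction by Sendai roughly unchanged. Alone, the induced interferon-beta reading would resemble specific antagonism, but the matching falls with thymidine kinase, SV40 and cytomegalovirus promoters identify general suppression of expression.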